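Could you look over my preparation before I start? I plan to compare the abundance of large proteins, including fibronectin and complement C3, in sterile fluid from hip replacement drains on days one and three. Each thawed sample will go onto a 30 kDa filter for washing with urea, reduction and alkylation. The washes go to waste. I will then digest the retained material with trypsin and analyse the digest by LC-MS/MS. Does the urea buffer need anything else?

Your buffer can stay as it is. Urea alone is a problem when the aim is to profile the endogenous peptides that pass through the filter. For acute wound fluid, that filtrate gives fewer gel bands and identifications than one prepared with 0.05% RapiGest or 0.1% trifluoroacetic acid added. You are throwing that fraction away, however. Your measurements come from large proteins that stay above the membrane until trypsin cuts them, so recovery of native peptides has no bearing on your question.

Here is the plan I would follow.

1. Load the same amount of protein from every sample, and wash with freshly made 8 M urea.
2. Reduce with dithiothreitol, alkylate with iodoacetamide in the dark, and wash again.
3. Exchange into 50 mM ammonium bicarbonate so that the urea does not inhibit trypsin.
4. Move the filter to a clean tube and digest overnight at 37 °C.
5. Spin out the tryptic peptides, acidify them and desalt them.

Process both days in the same batch, and proceed with your ordinary urea washes.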